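Can a mutation do its intended job and still mislead? Substitutions in HIV integrase that abolish RNA binding also abolish binding to a host protein, INI1, which uses the same residues. Folding checks miss this, and RNA gets all the credit for the defect. Wherever one structure serves two ends, damage aimed at either can reach both.

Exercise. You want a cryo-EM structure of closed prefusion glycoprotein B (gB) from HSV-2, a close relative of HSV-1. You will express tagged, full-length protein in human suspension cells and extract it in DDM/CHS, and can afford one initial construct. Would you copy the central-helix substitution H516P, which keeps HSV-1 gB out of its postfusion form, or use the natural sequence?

Solution. Ask what else uses the thing being disabled. The straight central helix corresponds to integrase's shared surface, and its two users are the postfusion and closed states. In HSV-1, H516P traps gB in an open, primed intermediate, probably because a helix breaker disfavours both straight forms. For HSV-2 this is a suspicion, but a serious one: you could obtain well-folded, open trimers and report them as closed.

Begin with the natural sequence, since gently extracted full-length HSV-1 gB is already about 80% closed. Extract at pH 8, subclassify the prefusion-like particles, and count sealed apices with straight helices against cracked apices with kinked ones.

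Unlike integrase's two interactions, these two states can be separated by a known design. The disulfide S392C/A527C makes HSV-1 gB uniformly closed. If your closed fraction is too small, locate the equivalent pair by alignment, introduce it without any proline, and check its structure against HSV-2 wild type.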